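A calcium dye is meant to report activity in a neuron by brightening when cytosolic calcium rises. Cultured locust neurons, however, expel several common dyes or shut them inside internal compartments. A loading recipe that serves in another insect can therefore make healthy cells seem unresponsive.

Rapamycin recruitment is meant to draw a tagged protein to an anchor on the cell membrane. Freely diffusing proteins arrive in minutes. DAAM1 bears the same tag but hardly moves, probably because actin filaments hold it, and so it can appear inactive.

The mechanisms differ, but each method assumes that a molecule supplied to a cell will be where it is needed.

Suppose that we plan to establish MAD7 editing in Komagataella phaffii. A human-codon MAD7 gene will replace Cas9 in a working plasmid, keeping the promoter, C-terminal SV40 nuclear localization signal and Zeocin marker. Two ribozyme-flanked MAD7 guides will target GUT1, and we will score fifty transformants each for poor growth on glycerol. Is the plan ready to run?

Here too, a means of delivery is trusted because it worked in another combination. MAD7 corresponds to the dye or to DAAM1, the nucleus to the cytosol or membrane, and SV40 to the borrowed recipe or tag. If too little enzyme arrives, few colonies will be edited, and a capable nuclease may be rejected.

In this yeast, SV40 does serve MAD7 badly, though poor import is only one possible cause, and a toxic excess of nuclear enzyme is another. Expect disruption averaging a few percent, against roughly 60% with the signal from the host's Set7 protein, although the evidence covers only one guide and locus.

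The plan therefore needs widening. Build a version with one C-terminal Set7 signal, and cross both signals with several coding sequences, because the two choices interact. Do not rely on host codon optimization, which can abolish editing and leave few transformants. Record the transformant yield, score 40–70 random colonies per construct, and validate the best combination at other loci.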